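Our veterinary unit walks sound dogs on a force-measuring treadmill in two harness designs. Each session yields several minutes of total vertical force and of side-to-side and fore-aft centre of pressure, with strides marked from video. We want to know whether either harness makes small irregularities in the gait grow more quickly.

1. Keep equal numbers of unfiltered strides and spline-resample to 200 points per stride, because record length affects divergence estimates.
2. Embed each channel separately, since delays differ. Use the first mutual information minimum for delay and false nearest neighbours for dimension.
3. Plot y(t), the mean natural log distance between nearest neighbours from different cycles, until it levels. Do not stop automatically at one stride. In humans, vertical force bends near 0.5–0.75 stride, lateral pressure position near 1.5–2, and fore-aft position later, despite repeating every step. These visual estimates may not hold for dogs, so read your own plots.
4. With R = max(y) − y(0), fit between the first crossings of y(0) + 0.1R and y(0) + 0.9R. The slope per stride then describes a corresponding portion of each rise, which a common time window may not.
5. Overlay each line, because the rule fails when slow creep dominates the height.
6. Vary the thresholds and curve length, and test speed as a covariate, since each could alter the harness comparison.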